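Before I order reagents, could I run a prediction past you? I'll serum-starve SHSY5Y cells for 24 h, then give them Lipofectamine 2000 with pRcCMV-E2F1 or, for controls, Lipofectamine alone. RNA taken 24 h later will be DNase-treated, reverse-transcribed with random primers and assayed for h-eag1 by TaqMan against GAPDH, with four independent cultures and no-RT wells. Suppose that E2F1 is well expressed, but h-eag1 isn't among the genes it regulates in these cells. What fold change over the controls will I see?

After a day without serum, both sets of cells have slowed their growth, and both then encounter cationic lipid. Over the next few hours, only one set takes up plasmid DNA and begins accumulating E2F1. Starvation and handling are therefore shared, while foreign DNA and forced protein production are not.

Those extra burdens could conceivably raise h-eag1 nonspecifically. However, a cell sensing cytoplasmic DNA mainly induces interferon and inflammatory genes, and this potassium channel is not a recognised part of that response. Competition for transcriptional machinery would tend to lower expression. If roughly a quarter of the cells were transfected, each would need a fivefold rise to double the culture's signal, which is unlikely from either mechanism.

By harvest, E2F1 may also be pushing some cells towards S phase or apoptosis, potentially disturbing GAPDH. Yet cell loss cancels in the ratio, and a false doubling would require GAPDH to halve selectively across the culture. That is unlikely at 24 hours without conspicuous toxicity.

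The expected result is about 1-fold, with ordinary scatter of roughly 0.7–1.4. Empty pRcCMV would be a closer control, but its absence is unlikely to create apparent activation here.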